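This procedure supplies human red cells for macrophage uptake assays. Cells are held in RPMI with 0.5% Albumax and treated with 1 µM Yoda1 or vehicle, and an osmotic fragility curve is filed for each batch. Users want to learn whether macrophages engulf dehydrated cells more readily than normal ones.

1. Start treatment the day before the uptake assay. Detectable dehydration takes roughly 6 hours in this medium, so a one- or two-hour pretreatment is too short.
2. Test aliquots after 0.5, 3, 6 and 24 hours at 37 °C, each beside vehicle cells from that donor. Keep batches whose first two tests show nothing, because early overlap is normal.
3. Also treat cells for 30 minutes with 1 µM Yoda1 in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. Active drug works promptly here, probably because calcium is higher, which distinguishes a slow response from a bad stock.
4. Fit sigmoids and subtract the vehicle's half-lysis tonicity from the treated value. Release batches only when this is negative and pellet water has fallen. Appearance is unreliable because shape changes long before water content does.
5. Recheck hydration when uptake is measured, since an early effect could have another cause.
6. Pilot the schedule locally. Its supporting evidence is slim, and fresh cells, extra calcium or higher doses may alter it.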